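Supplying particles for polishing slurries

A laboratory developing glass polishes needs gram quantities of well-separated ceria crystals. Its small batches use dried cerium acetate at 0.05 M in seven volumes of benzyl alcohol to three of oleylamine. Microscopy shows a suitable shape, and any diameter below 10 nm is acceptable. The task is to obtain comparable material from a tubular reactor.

Most chemists would first pump the unchanged mixture through a heated coil, where it clogs. They might next divide it into droplets with water and apply pressure to prevent vaporization. The better starting design uses the water and lets it boil freely. Crystals grow in the organic liquid, while steam is believed to carry that liquid onward and prevent blockage.

Combine precursor (2 mL/min) and water (1.5 mL/min) at an unheated junction. Use three consecutive 3 m lengths of 1 mm bore fluoropolymer tube, the first at 120 °C, the second at 180 °C and the third for cooling. Anchor the unrestricted exit in a vented flask behind a fume hood shield. Recover the solid from the lower layer and rinse it with ethanol and cyclohexane.

Production is roughly twentyfold faster than in a small batch. The crystals retain their shape but reach around 6 nm, which microscopy should confirm. Because behaviour over long runs is unknown, weigh the product at regular intervals before relying on the reactor for routine supply.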